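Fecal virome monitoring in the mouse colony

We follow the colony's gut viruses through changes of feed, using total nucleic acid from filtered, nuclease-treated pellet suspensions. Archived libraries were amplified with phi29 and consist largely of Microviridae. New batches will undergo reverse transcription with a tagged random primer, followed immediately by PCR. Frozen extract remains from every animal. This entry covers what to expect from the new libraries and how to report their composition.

1. Expect Microviridae to stay about as dominant, or to rise somewhat. The new workflow, sequence-independent single-primer amplification (SISPA), recovers single-stranded DNA without separate second-strand synthesis. Forecasting a collapse because phi29 is gone can put you off tenfold or more. A plausible, untested reason is that reverse transcriptase copies single-stranded DNA at temperatures that leave duplex genomes closed.

2. Calculate primer carryover, because leftover primer can supply the second tag. Its maximum concentration is the reverse transcription concentration times the transferred volume, divided by the PCR volume. Moving 5 µl at 2 µM into 50 µl gives up to 0.2 µM, enough to prime. Record any added cleanup, since it could change recovery.

3. Run several archived extracts both ways and compare within animals, since individual differences can exceed workflow differences. The evidence is thin, comes from human stool, and is mixed across laboratories, so this pilot is our check. Unenriched material and occasional individuals may yield more double-stranded viruses, and heat denaturation with tagged Klenow extension may behave differently.

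4. Match the workflow to the goal. SISPA may provide more viral reads, whereas phi29 may provide longer contigs, more complete genomes, and less ribosomal contamination.

5. Map reads to our assemblies plus a suitable gut virus catalog. Include RNA virus references, because their absence can make the RNA share look falsely low.

6. Tabulate by family and genome type, then repeat without Microviridae and Caudoviricetes. These large groups can hide changes in smaller ones.

7. Report shares of reads, and never treat agreement between workflows as proof of abundance. Both may favor the same templates. To assess abundance, use quantitative PCR on unamplified extract, known single- and double-stranded spike-ins, or single-strand-compatible libraries without preamplification. Ordinary unamplified libraries will not settle the matter, because they underrepresent single-stranded DNA.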